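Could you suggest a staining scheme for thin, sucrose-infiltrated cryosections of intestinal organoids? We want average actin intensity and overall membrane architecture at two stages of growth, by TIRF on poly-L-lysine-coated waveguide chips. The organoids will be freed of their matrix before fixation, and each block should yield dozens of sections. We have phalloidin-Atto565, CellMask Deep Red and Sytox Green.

Background from the culture matrix is the usual concern, but you are removing that beforehand.

I would think harder about having two stains that could end up in one liquid. Labels don't always behave together as they do singly, and when only the lowest 150 nm or so is lit, material left on the support can contribute heavily. Your actin average would include any such material and come out too high, which could blur or mimic a difference between stages.

In tissue sections on waveguides, combining phalloidin with CellMask leaves dense spots of actin label, whichever of Atto565 or Atto647N is used. Phalloidin alone doesn't, and nobody knows why. I suspect organoids will behave likewise, and one co-stained chip beside a phalloidin-only chip, at matched settings, should tell you.

For the measurements, put adjacent sections on separate chips. Wash three times for 10 minutes in PBS at 37 °C, then give one phalloidin at 1:100 and the other CellMask at 1:2,000, for 15 minutes. Wash, and add Sytox Green to both for landmarks. Since CellMask also binds the chip, illuminate that one through the waveguide until the background stops falling, then record.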